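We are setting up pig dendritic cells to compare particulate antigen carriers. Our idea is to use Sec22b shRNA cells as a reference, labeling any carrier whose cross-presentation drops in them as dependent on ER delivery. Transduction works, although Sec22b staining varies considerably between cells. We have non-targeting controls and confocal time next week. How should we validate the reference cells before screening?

The usual first move is to blot for Sec22b and confirm that ER and lysosome stains look normal. Cells can pass those checks having lost nearly all their IRAP/syntaxin 6 storage endosomes. Since deficiency of IRAP, a peptide-trimming enzyme, itself accelerates phagosome maturation and reduces cross-presentation, your screen could mislabel carriers.

Find antibodies that recognize pig IRAP and syntaxin 6, and pair each with Sec22b. Add GM130 and a LAMP1 control. Record at least ten unsaturated planes per stack, keeping settings constant across conditions. Then exploit your variable knockdown by plotting mean marker intensity against Sec22b for individual cells. If both markers fade with Sec22b while LAMP1 holds steady, these cells cannot report ER dependence on their own. You would need to measure phagosomal calnexin or TAP for delivery, and phagosomal LAMP1, Rab7 and antigen loss for maturation.

Pig cells may behave differently, because the endosome effect is known from one unrescued hairpin in mouse cells. Include an shRNA-resistant Sec22b rescue before committing to the screen.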